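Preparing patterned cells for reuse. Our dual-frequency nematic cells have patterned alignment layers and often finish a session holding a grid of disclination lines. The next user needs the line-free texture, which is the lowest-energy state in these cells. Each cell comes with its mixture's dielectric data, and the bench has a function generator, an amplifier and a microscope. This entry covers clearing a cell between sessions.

1. Sweep the frequency down through the crossover, where the dielectric anisotropy changes sign. For a 1.7 kHz crossover, go from 5 kHz to 1 kHz at 8 Vrms over tens of seconds. Strong director fluctuations near crossover destabilize the lines. Low-frequency drive alone stands the director upright but can let the grid partly return.
2. Hold below crossover until the cell is mostly vertical and free of lines, so that it relaxes from a cleared state.
3. Switch off and inspect after relaxation, because only the zero-field texture shows whether erasure worked.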